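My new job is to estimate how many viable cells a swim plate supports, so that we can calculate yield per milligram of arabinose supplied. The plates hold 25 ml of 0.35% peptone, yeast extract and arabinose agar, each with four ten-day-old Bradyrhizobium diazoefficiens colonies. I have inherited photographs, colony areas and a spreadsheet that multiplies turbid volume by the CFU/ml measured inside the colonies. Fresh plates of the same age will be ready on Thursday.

I should count the clear agar too, and give it its own rows in the spreadsheet. With this organism it can hold about 10⁷ CFU/ml at 4 mm beyond a colony and about 10⁸ between colonies.

It is tempting to fill those rows by calculation, setting the edge at a broth turbidity threshold and adding an exponential decline. That gives around 10⁵ a few millimetres out, potentially 100-fold too low. Hazy agar may conceal more cells than I expect, and some swimmers seem to run ahead of the dense growth. How much each contributes is unknown.

Here is my procedure.

1. I will sample at several measured distances outside the colonies, then in the gaps, at the edges and at the centres, working inward with fresh tips. The pilot transect will extend until counts reach the detection limit or I run out of plate. A separate uninoculated plate will be the blank.
2. Each 100 µl of agar goes into 900 µl of sterile diluent. I will vortex for 30 seconds, shake for 10 minutes and vortex again.
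3. I will plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶, continuing to 10⁻⁸ for turbid samples.
4. After about five days I will calculate CFU/ml as colonies ÷ (0.02 ml × total dilution), including the initial tenfold step. Twenty colonies at 10⁻⁴ would mean 10⁷ CFU/ml. The pilot will let me narrow later dilutions.
5. If carryover worries me, I will check clear agar under the microscope using a fluorescently tagged strain.
6. I will multiply each zone's density by its volume, add the products and divide by the arabinose supplied.

The centres should be densest, so the clear zones' share of the total remains to be seen. My planning figures come from one strain and say nothing about how far the tail reaches, so only measured densities will enter the yield.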